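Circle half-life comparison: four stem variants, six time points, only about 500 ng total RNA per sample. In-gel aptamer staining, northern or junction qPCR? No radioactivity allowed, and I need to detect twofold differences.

Use junction qPCR. It needs little RNA, handles 24 samples per replicate easily, and resolves twofold differences with three independent time courses. Its main weakness is that stem variants may reverse transcribe differently, with rolling-circle copies inflating the signal. Normalising each variant to its own time zero largely cancels both effects.

DNase treat, then reverse transcribe 100 to 200 ng with random hexamers and a thermostable enzyme. Denature at 65 °C for five minutes first, allow ten minutes at room temperature for priming, and extend at 50 to 55 °C. Dilute the cDNA fivefold and run triplicates. Aim for a 70 to 120 bp amplicon, with primers that avoid the substitutions. Confirm 90 to 110% efficiency for each variant, check melt curves, and include no-RT and unligated or ligation-defective controls.

Normalise to a stable RNA such as 5S or U6, since housekeeping mRNAs decay during transcriptional shutoff. If the cells keep dividing, correct for dilution by growth. Fit log abundance against time for each replicate and compare the slopes. Pilot one variant first, because the course should ideally cover two or three half-lives, and circles can outlast the period for which cells tolerate actinomycin D. If yours do, use a repressible promoter or a metabolic labelling chase, bearing in mind that pulldown methods need more RNA.

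A northern with a DIG or near-infrared probe is the best alternative, and becomes my first choice if the circles are abundant and nicked forms accumulate. It separates circle from linear, whereas qPCR counts anything with an intact amplicon. Save about 250 ng from the first, middle and last time points for that check.

In-gel aptamer staining is quickest, but at this input it only suits very highly expressed circles, and late points will disappear first. To find out, run a twofold dilution series of spare time-zero RNA. If about 60 ng still gives a quantifiable band for your weakest variant, staining will do.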